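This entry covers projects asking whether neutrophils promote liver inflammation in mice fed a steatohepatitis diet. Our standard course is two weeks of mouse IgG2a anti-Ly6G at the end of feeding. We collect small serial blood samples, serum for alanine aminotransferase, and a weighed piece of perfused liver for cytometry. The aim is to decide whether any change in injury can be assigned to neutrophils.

1. Pair each antibody with isotype controls on the same diet, because the diet itself alters leukocytes.
2. Bleed before treatment, one day after injections and immediately before redosing, to catch rebound.
3. Separate CD11b+ leukocytes using Ly6C, Siglec-F and blood CD115, and exclude Kupffer cells. Ly6G staining is blocked by the treatment.
4. Count monocytes alongside neutrophils, per microliter and per gram, since percentages shift automatically. An empty neutrophil gate is insufficient: this antibody can deplete completely while monocytes climb in blood and inflamed skin. The evidence is sparse, so establish what happens in liver yourself.
5. Calculate ratios to controls with confidence intervals. Accept only lasting neutrophil loss with monocytes near control levels in both compartments. Wide intervals cannot show stability.
6. **If monocytes climb, rerun with another regimen before interpreting injury**, because they could mask or create an effect. Try rat 1A8 and verify that monocytes are unchanged. It depletes less well, especially in C57BL/6 mice, so you may need genetic neutropenia, checked identically.
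7. Compare regimens. A shared effect implicates neutrophils, whereas one confined to the murinized antibody could reflect either deeper depletion or added monocytes.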